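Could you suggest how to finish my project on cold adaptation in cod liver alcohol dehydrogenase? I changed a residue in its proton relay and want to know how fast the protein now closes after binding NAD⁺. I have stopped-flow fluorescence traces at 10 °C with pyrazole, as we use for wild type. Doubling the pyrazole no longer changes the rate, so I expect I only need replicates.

Spend your next session on different traps. Your plateau shows that pyrazole binding is no longer limiting, but the first-order proton loss and adduct formation afterward could be, especially with an altered relay. Record tryptophan quenching for mutant and wild type with trifluoroethanol and caprate too, varying NAD⁺ and trap. Neither forms an adduct, and caprate needs no deprotonation. If closure comes first, its constants must be identical with all three. Should the rates agree, keep your assay. Otherwise, fit the fastest trap's traces globally, and treat the closure constants as estimates that trapping may still influence.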